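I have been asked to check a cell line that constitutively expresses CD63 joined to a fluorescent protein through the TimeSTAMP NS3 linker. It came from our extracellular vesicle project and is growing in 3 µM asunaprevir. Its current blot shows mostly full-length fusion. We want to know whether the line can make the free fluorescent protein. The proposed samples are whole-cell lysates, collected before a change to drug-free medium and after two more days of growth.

The standard move is to hold the linker shut with inhibitor and then wash it out, and its weakness is that washout releases almost nothing inside purified vesicles. Their cleaved fraction stays essentially where it was at isolation, even with prolonged warming. If I needed free cargo in vesicles, I would produce them without asunaprevir.

My samples, however, are growing cells. They will keep translating the construct after the medium change, and the new molecules can cleave as the drug clears. Nothing here depends on restarting a protease inside an isolated particle, so ordinary washout is appropriate.

I will collect the starting lysate, rinse the remaining cells several times, and feed them drug-free medium. A parallel well will stay in 3 µM asunaprevir. After two days I will blot equal amounts of total protein for the fluorescent tag and calculate free/(free + fusion). A rise over the treated well will answer the question. I will not claim that the old fusion was cut, since new synthesis could account for the free band.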